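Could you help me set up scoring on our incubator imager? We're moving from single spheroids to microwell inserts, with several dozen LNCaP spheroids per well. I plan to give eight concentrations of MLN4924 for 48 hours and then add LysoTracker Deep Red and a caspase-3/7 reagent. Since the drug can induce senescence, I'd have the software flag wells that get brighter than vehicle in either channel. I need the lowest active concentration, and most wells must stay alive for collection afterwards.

Set the software to look for a loss of total Deep Red fluorescence. After 2 days of MLN4924, that signal falls with dose in LNCaP spheroids and closely follows ATP, with a half-maximal decline at roughly 70 nM. Total caspase signal can miss an effect around 50 nM that Deep Red picks up, so your rule could pass over active wells. Lysosomes do expand once senescence has developed, but a rising total is the wrong expectation at this exposure.

1. Set aside one plate with the full dose range and vehicle, seeded evenly in your inserts.
2. After the 48-hour treatment, stain with 20 nM dye for about 8 hours.
3. Image whole wells at fixed settings, subtract background and sum the fluorescence over all spheroids.
4. Save mean intensity and area separately. Smaller spheroids give less total signal, so a decline need not mean killing.
5. Lyse those same wells, measure ATP and plot total signal divided by ATP against dose.

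If the ratio drifts with dose, choose another viability measure and test for senescence or lysosomal effects. If it stays level, image the remaining plates live and take the lowest concentration that reproducibly lowers the total.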